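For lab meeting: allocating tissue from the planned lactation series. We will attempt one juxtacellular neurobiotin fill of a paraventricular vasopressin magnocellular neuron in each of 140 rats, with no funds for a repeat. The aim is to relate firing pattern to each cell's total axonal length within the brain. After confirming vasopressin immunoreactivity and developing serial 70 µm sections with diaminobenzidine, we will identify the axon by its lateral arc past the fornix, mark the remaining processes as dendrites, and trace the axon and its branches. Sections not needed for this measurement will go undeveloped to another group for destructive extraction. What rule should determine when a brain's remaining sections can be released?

The obvious rule is to release whatever lies beyond the traced axon and its branches. That works only if the process arcing past the fornix accounts for all of the cell's axon, and I don't think this protocol establishes that. The arc identifies the neurohypophysial axon, but everything else gets called a dendrite by default.

Axons can arise from dendrites, and I recall that some vasopressin magnocellular neurons have more than one axon-like process, with projections to other parts of the forebrain. I'm unsure how common that is. Following the main axon would catch its collaterals, but would miss a second axon leaving the soma or a dendrite. The reconstruction would look complete while the sections holding the missing length were destroyed. If such cells also fire differently, the error would distort the very relationship we want to measure.

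Would a fixed margin of spare sections protect us? At 70 µm each, even ten cover only 0.7 mm, while a central projection could run for several millimetres. Nor can I inspect undeveloped sections for fibres, because the label is still invisible. Vasopressin immunoreactivity confirms the cell's identity but says nothing about its axon count.

Keeping everything would be unnecessary, though. With one attempt per rat, I expect many of the 140 brains to yield no usable cell, and these can supply the other group. That same attrition makes each successful fill too valuable to truncate, with no repeat possible.

I would release a brain's remaining tissue promptly if the recording region shows a failed fill or a cell that isn't vasopressin-positive. For confirmed fills, the risk of destroying unrecognised axon is real enough to change the protocol. I would hold all sections until every process, including each presumed dendrite, has been followed through consecutively developed sections to a natural ending or its exit from the brain, classifying it only then by calibre, taper and varicosities. If any process fades or is lost between sections, that brain stays with us for full development.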